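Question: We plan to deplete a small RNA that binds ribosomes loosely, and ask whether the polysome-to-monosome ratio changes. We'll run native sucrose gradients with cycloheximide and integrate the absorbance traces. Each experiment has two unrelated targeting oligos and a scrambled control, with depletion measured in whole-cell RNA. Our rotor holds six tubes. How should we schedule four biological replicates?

Best answer: Most people would ask about off-target effects, but your two independent oligos already provide the standard check.

The subtler issue is that a weak complex is going through a long separation, which tends to leave loosely held components behind. Your RNA may well come off and settle in the light fractions. Anyone measuring its position would underestimate its ribosome association, and might need around 2% formaldehyde to preserve it.

You never use its position, though. Depletion is measured in whole cells, and the ratio reflects how ribosomes were loaded on messages at harvest, with cycloheximide holding them there. The small RNA's departure in the tube changes neither answer.

Keep the gradients native. Do two spins, each carrying two complete replicates of your three conditions, from independent transfections. Load equal absorbance units, use the same baseline and peak boundaries throughout, and compare each oligo's ratio with the scrambled control from its own replicate.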